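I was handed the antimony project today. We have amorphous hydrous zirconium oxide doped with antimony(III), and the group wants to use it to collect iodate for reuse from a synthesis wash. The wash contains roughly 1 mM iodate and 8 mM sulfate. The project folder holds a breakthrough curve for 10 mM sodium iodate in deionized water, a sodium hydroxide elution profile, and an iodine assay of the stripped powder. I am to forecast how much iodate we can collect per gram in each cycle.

The wash has eight times as much sulfate as iodate, while the solution in the folder had none and was ten times richer in iodate. That concentrated, uncontested loading is just what leaves iodate stuck after alkali. With our wash I expect a few tenths of a millimole per gram at most, nearly all removable. I therefore cannot reuse the old retained percentage. Subtracting the old residue per gram could even forecast no product from a bed that empties well.

My priority is to load fresh powder with real wash at its own pH. A chloride or nitrate substitute would compete too feebly.

I will collect effluent until its iodate holds steady at the feed level, then compute q = Σ(C₀ − C)ΔV/m from feed and effluent concentrations, fraction volumes and powder mass. Any overshoot counts negatively, because it is iodate that sulfate has displaced.

Antimony(III) converts a little iodate to iodide, which matters more when uptake is small. I will measure both species so that I do not mistake conversion for binding.

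After a short rinse, I will apply 0.1 M NaOH until release is negligible. Released iodate per gram gives my yield, and released over bound gives recovery. An iodine assay on a duplicate bed will check any gap.

Next I will rinse, recondition with 0.1 M HCl until the pH is the same at both ends, and repeat everything several times. Cycle one gets its own row, as new material may give back less.

My working explanation is that sulfate also takes the irreversible sites, but this is unproven, and lower iodate concentration could contribute. Loading at both concentrations with and without sulfate, followed by identical stripping, would distinguish them. Either way, my forecast will cover only this wash on small beds at the contact time I test.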